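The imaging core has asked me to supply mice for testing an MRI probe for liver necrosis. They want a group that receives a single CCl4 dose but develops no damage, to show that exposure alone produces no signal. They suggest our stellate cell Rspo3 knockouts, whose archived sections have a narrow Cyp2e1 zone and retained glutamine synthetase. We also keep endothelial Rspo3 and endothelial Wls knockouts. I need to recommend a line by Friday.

I cannot choose an undamaged control from those slides. Cyp2e1 activates CCl4, but a narrow band is compatible with quite different outcomes. Stellate Rspo3 deletion reduces necrosis mainly in the midzone, so I should still expect dead cells. A probe that correctly found them would look nonspecific. Endothelial Rspo3 deletion affects glutamine synthetase while leaving Cyp2e1 and injury unchanged, which makes it a worse candidate.

Prior endothelial Wls deletion is my best prospect. Those mice can show no detectable injury after one dose, even though some hepatocytes still stain for Cyp2e1. That expectation has a small evidence base, so my recommendation will depend on a pilot.

1. I will give the candidate mutants and their controls an identical CCl4 dose, with a vehicle group for each genotype. Deletion must already be established.
2. I will measure ALT/AST during the first day and again on day 2. Slight early damage could matter to a sensitive probe.
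3. I will score necrosis blind at the intended scan time and examine perivenous F4/80 staining around day 4. Missing pericentral markers will not count as damage, since deletion can cause that alone.
4. I will accept a line only if its enzymes and histology resemble its own vehicle baseline while dosed controls are clearly injured.
5. I will confirm the histology in every scanned mouse and repeat the pilot if the core changes the dose, the number of doses or the toxicant.

If the core later wants to image healing without endothelial Wnts, these protected mice will be unsuitable. For that, I would give CCl4 to uninduced Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls, then give three daily tamoxifen doses, keeping groups without CCl4 as well. I would require comparable day 2 enzymes and supporting histology before interpreting the later scans.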